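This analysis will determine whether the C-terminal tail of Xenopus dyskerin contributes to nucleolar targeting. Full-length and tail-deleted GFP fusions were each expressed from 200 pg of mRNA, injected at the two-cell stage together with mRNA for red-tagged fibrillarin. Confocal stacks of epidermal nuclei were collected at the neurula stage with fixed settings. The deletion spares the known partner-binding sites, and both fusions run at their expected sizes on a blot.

The first consideration is whether new dyskerin had a fair chance to enter nucleoli. That is in doubt in full-grown oocytes, whose nucleoli predate the injection and whose binding sites are probably occupied by slowly exchanging protein. Here the mRNA went in at the two-cell stage, so the fusions were present while nucleoli formed in dividing cells. The standard comparison therefore applies, and the existing images will be used.

Nucleoli will be outlined in the fibrillarin channel, with construct labels hidden and saturated nuclei excluded. Enrichment will be calculated as mean nucleolar GFP intensity divided by mean nucleoplasmic GFP intensity, after subtracting background from both. Ratios will be averaged within each animal, which will serve as the replicate.

As usual, the full-length fusion will be examined first to confirm a ratio clearly above one. The deletion will then be compared with it at similar expression levels. A lower ratio will be read as a contribution of the tail to targeting, and a ratio near or below one as loss of enrichment.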